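A leaf carrying a luciferase reporter may glow no differently when a methylating enzyme is aimed at the DNA controlling it, even though that DNA needs methylation to work. The leaf has probably methylated it already.

A purified binding protein usually melts at a higher temperature when given its ligand. Yet some show no shift with the correct ligand, probably because they still hold molecules picked up in the cells that made them.

In each case, an addition seems useless because the starting material probably came with its own.

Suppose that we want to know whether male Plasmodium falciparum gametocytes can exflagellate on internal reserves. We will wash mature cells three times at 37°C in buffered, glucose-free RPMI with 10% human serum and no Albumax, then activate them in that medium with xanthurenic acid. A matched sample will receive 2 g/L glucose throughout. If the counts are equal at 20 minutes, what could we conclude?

Match the parts before answering.

| System | Addition | Likely prior source | False reading |
|---|---|---|---|
| Leaf | Methylation | Leaf enzymes | DNA is insensitive |
| Protein | Ligand | Producing cells | Ligand doesn't bind |
| Gametocytes | Glucose | Serum | Reserves suffice |

Equal counts would say nothing about reserves, because the serum contributes about 500 µM glucose, enough for a full response.

The remedies differ, however. A protein can be stripped, but taking away all serum makes exflagellation inconsistent even when glucose is plentiful, probably through loss of another, unidentified component.

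Keep 0.1% serum in both the washes and the activation medium. Its roughly 5 µM glucose is far below the half-maximal requirement of about 100 µM. Expect full exflagellation with added glucose and none without, and confirm this for your serum in three independent cultures, against controls containing glucose and 10% serum.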